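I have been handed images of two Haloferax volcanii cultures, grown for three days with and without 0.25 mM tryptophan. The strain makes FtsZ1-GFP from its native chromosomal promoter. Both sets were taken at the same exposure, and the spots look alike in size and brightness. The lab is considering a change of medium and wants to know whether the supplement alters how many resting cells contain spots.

I would normally score the percentage of cells with spots, although that says little about how much protein they hold. It misleads when a stable, polymerizing fusion sits behind a tryptophan-inducible promoter, because dim spots from stationary leakage can be as common as the bright, probable aggregates of continuous induction. This fusion uses its native promoter, however, so tryptophan is only a nutrient here. Frequency is also exactly what the lab asked about. I will apply one detection threshold, divide positive cells by total cells, and compare the two media.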